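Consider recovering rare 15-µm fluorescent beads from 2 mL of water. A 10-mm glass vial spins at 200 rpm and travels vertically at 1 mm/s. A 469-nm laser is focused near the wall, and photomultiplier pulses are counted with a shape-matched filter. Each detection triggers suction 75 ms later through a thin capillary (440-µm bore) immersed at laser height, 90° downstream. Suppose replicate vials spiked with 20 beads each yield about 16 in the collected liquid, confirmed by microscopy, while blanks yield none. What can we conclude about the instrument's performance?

I first ask what is being counted. The photomultiplier responds to light pulses, which fluorescent debris or leaked scatter could imitate, but the final count comes from beads seen under a microscope. False pulses cannot create those, and the empty blanks argue against contamination or carryover.

Next I ask what I would see if targeting did nothing. Suction would still collect some beads by chance, and bead-free blanks cannot test that. From a mixed suspension, however, collecting 16 of 20 would take about 1.6 mL. The capillary holds only about 0.15 µL per millimetre, and even a rough allowance of 10 µL for each of 20 triggers gives 0.2 mL, or two beads. Could spinning concentrate them at the inlet? The acceleration at the wall is only about 0.2 g, so polymer beads would drift outward at roughly a micrometre per second, making the necessary enrichment unlikely over a short run. The timing also fits targeted capture, since one revolution takes 300 ms and a quarter turn takes 75 ms.

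I conclude that the instrument detects and retrieves these beads with about 80% overall recovery at 10 beads per mL, provided the collected liquid is the small fraction of the vial I expect. The missing 20% could reflect missed detection, missed capture or tubing losses. I would report the collected volume and trigger counts too, because recovery alone gives neither the enrichment nor the false-trigger rate.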